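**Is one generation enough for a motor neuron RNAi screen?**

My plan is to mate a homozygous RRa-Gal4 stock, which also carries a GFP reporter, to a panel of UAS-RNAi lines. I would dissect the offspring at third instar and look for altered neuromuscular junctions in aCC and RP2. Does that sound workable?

Your offspring will inherit just one driver-GFP chromosome. At third instar, treat that as an aCC-only screen and score muscle 1. Labeling RP2 on muscles 2, 9 and 10 generally takes two copies, so its apparent negatives would be unreliable. To include RP2, breed the driver into each RNAi line, cross back to the driver stock, and dissect driver homozygotes, using larval markers to exclude balancers. Give controls two copies as well. Not every lab sees this pattern, so first compare GFP and HRP staining at both dosages yourself.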